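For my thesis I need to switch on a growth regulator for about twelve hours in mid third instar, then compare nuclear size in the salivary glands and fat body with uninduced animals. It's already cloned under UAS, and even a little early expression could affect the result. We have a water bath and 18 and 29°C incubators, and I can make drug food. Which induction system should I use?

Use Gal4 with tub-Gal80ts. It's usually tight at 18°C and works with your existing construct. GeneSwitch avoids the temperature shift, but often leaks without RU486. Heat shock Gal4 is also leaky, and GawB-derived hsp70-Gal4 is on in the salivary glands in all three instars without any heat shock, so your uninduced glands would already be expressing.

To cover both tissues in one animal, use tub-Gal4. If you need tissue-autonomous effects, run fkh-Gal4 and a fat body driver such as r4-Gal4 separately.

Collect eggs for about four hours and rear uncrowded at 18°C, where mid third instar takes roughly seven to eight days. Restage at the second to third instar moult, since age strongly affects nuclear size. Put the vials in a 29°C water bath to warm them quickly, then move them to the 29°C incubator.

Expression takes several hours to build, so pilot with UAS-GFP, sampling at 0, 6, 12 and 18 hours, to decide when your twelve hours start. Check unshifted larvae for leak, ideally by qPCR for your transgene. If there is any, add a second copy of Gal80ts.

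Your main control should be larvae with the driver and Gal80ts but no growth regulator, shifted alongside, because temperature itself changes growth. Include the full genotype kept at 18°C, matched by stage. Fix immediately, stain with DAPI, mount with spacers so nuclei aren't flattened, and treat each larva as one replicate.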